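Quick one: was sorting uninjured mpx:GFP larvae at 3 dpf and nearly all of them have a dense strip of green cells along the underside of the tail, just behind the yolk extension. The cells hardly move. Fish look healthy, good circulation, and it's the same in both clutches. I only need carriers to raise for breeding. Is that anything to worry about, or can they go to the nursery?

They can go to the nursery. That strip is the caudal haematopoietic tissue, the main site of blood cell production at this age. Neutrophils develop and sit there in large numbers, so a dense band of mostly stationary green cells is just what a healthy 3 dpf mpx:GFP larva should have.

It's also the easiest place to score carriers, so keep the ones with a clear, bright strip and send them up at your usual age, once their swim bladders have inflated.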